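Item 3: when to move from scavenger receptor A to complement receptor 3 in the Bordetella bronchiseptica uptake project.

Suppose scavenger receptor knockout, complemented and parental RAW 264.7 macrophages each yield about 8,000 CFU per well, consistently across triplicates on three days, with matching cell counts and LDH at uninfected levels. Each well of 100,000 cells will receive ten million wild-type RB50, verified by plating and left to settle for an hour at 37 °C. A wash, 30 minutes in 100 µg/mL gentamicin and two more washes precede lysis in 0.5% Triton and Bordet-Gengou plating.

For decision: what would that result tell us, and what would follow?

Eight thousand colonies from ten million bacteria is 0.08% of the inoculum, or about one bacterium per twelve macrophages. That could be real, modest uptake, but a tiny fraction of extracellular survivors could also supply all of it.

Matching cell counts argue against unequal monolayers. RB50 can kill macrophages at this dose and let gentamicin reach internalised bacteria, but baseline LDH makes that unlikely here. The inoculum is verified, the complemented line addresses clonal peculiarities, and agreement over three days makes it unlikely that noise hides a large effect.

However, all three lines share the same plastic, the same heavy inoculum and the same short antibiotic treatment. Bordetella adheres well to surfaces and cells, and nothing here establishes that 30 minutes of gentamicin, plus washing, reduces external bacteria well below 8,000. A colony looks the same whichever side of the membrane it came from. If external survivors dominate, the lines could differ substantially in uptake and still give matching counts, very reproducibly. No condition in the comparison shows that the count falls when entry is prevented, and a complement receptor 3 experiment would inherit the same uncertainty.

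The direct test is to run parental cells through the identical protocol with cytochalasin D or vehicle. Blocking actin-dependent entry while leaving the cells in place captures survivors on both the plastic and the cell surface, which an empty well would not.

If the count falls steeply, say tenfold, the assay is mostly measuring internalised bacteria. I would then conclude that scavenger receptor A is dispensable for uptake under these conditions, allowing that other receptors may compensate, and move to complement receptor 3. If much of the count remains, I would strengthen the killing step until blocked and unblocked cells separate clearly, then repeat the three-line comparison.

For now, the equal counts would not exclude scavenger receptor A, and I would hold the switch for that one control.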